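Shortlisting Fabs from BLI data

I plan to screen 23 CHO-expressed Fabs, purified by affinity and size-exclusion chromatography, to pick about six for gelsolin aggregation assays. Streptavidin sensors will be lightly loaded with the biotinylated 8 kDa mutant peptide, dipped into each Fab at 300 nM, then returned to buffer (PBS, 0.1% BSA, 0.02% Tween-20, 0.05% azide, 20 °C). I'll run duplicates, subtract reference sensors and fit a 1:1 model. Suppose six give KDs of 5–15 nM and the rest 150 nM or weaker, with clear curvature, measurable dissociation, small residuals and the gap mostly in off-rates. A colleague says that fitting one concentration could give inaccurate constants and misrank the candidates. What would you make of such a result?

We can start with what the sensor sees, which is the optical thickness of material on its tip. Without peptide binding, we would expect a flat trace, a buffer step or drift, largely removed by reference subtraction. Reproducible curved association followed by clean dissociation is hard to obtain that way, especially with BSA and Tween present.

Now we can size up your colleague's concern. Dissociation in buffer gives us the off-rate without needing the Fab concentration. Association gives an observed rate equal to the on-rate times concentration plus the off-rate, so one curved trace determines both constants. If a preparation were only half active, its KD would be wrong by twofold. Our groups are separated by at least tenfold, mostly through off-rates, which that error would not touch.

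Could something else make six Fabs leave slowly? Avidity or rebinding could, but we have monovalent, size-purified Fabs on lightly loaded sensors. An effect large enough to create this gap would also usually give tailing dissociation and systematic residuals, which we do not see.

We should take the six as the tighter binders to the immobilized peptide and advance them to the aggregation assays. We would report 5–15 nM as screening estimates and avoid trusting the order within that group. A concentration series can refine the finalists' constants, but it is unlikely to change the shortlist. Whether tight binding prevents aggregation is what the next assay will tell us.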